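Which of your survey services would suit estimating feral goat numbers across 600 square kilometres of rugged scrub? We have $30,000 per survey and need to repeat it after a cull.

A helicopter line transect survey with two independent observers on the same side would suit you best. A helicopter can follow rugged ground slowly enough to spot goats, and combining distance sampling with double counts corrects for many of those missed in scrub.

As a planning assumption, $1,500 to $2,000 an hour would buy about 10 to 12 hours while leaving money for observers and analysis, subject to a quote and ferry distance. I would fly parallel lines about 1 km apart across the main ridges, from a random start, at roughly 50 knots and 150 to 200 feet where safe. That gives 600 km of transect in about six and a half hours, plus turns and refuelling. Fly early or late in the day, when goats feed in the open.

With at least 60 to 80 groups sighted, a CV near 20 percent is a reasonable target. Two such surveys should show a reduction of 60 percent or more, but could easily miss one of 25 percent. If you expect a modest cull, concentrate the flying where it will happen.

Thermal imaging from the helicopter is better if cover hides most goats from observers, although it costs more and needs cool mornings before the rocks warm. Drones suit a few priority gorges, but are unlikely to cover this area within budget. Under closed canopy, use camera traps or dung counts to index the change instead.

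Survey just before the cull and repeat a few weeks after it, with the same lines, crew and time of day, before immigration and breeding blur the result. Goats shot at from helicopters learn to hide from them, which exaggerates the apparent reduction, so estimate detection afresh if sightings allow. Have the cull team log kills, locations and hours as well, since those give an independent check.

For a quote, send us a boundary map, cull dates, your target reduction and the nearest landing and fuel sites.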